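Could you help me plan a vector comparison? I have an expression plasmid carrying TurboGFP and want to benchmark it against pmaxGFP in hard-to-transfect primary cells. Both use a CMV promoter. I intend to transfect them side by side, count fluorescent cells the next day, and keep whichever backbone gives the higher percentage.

First clone your exact reporter into the kit backbone, matching its translation start context and transcript position. Despite their close relationship, TurboGFP tends to give dimmer cells than the kit's GFP, so fewer cross the gate and the kit backbone looks misleadingly good.

Transfect all three plasmids at equimolar doses on several days, gating against a nonfluorescent plasmid. Choose your backbone by comparing the two TurboGFP plasmids within each day. Evidence on the reporter penalty is limited, so measure it by comparing the recloned control with the original.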